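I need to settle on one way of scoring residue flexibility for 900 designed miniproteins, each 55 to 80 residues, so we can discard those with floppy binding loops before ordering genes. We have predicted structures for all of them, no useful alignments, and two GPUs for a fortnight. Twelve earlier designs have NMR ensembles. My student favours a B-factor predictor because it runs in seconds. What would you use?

I'd use short molecular dynamics runs, scoring each residue by backbone RMSF after superposing on the core. This needs no alignments, and your proteins are small enough to make it feasible. B-factor predictors learn from natural proteins in crystals, so they may transfer poorly to designed loops. They may also do little more than find loops, whereas you need to know which loops are floppy.

1. Start with the twelve NMR designs, simulating from their predicted structures. Use OpenMM or GROMACS with ff14SB and TIP3P, at 300 K, with hydrogen mass repartitioning and 4 fs steps.
2. Check that RMSF separates ordered from disordered loops, and compare it with pLDDT and your student's predictor. If you also use whole-chain Spearman correlations, check that each method beats simply ranking predicted coil above strand above helix, design by design. Make sure that apparently floppy NMR loops aren't simply short of assignments.
3. Run three independent 10 ns replicas per design, discarding the first 2 ns. That totals 27 microseconds, or about nine days if each GPU delivers 1.5 microseconds daily, so measure your throughput first. Running several jobs per GPU often helps.
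4. Rank by mean binding-loop RMSF, and discard designs that are consistently bad across replicas. Short runs miss slow motions, so passing doesn't prove rigidity.

If your GPUs are slower, drop the designs with the worst loop pLDDT first and simulate the rest. If either cheap score separates the loops as well on the twelve, use that and save the fortnight, favouring pLDDT in a tie, since so few designs can only reveal large differences.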